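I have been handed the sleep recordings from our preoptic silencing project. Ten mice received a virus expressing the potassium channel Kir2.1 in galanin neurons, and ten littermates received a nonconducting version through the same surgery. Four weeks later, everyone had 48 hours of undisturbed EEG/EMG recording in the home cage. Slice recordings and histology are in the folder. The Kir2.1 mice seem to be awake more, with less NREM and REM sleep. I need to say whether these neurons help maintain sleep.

More waking after silencing makes me pause, because a silencing drug can produce that pattern unaided. With the GluCl channel, ivermectin at 10 mg/kg intraperitoneally can increase wakefulness and reduce NREM and REM sleep in mice that have no working channel. On limited evidence, 5 mg/kg silences without detectably disturbing control sleep, while 2.5 mg/kg seems too little. Such an experiment needs its dose validated first.

Kir2.1, however, works without an administered ligand, and these mice were simply left in their cages. I have no drug effect to subtract. The littermates already cover surgery, virus and protein expression, so the ordinary comparison between groups is right.

1. I will check expression and targeting in the histology, deciding exclusions without looking at individual sleep results.
2. I will confirm from the slice recordings that Kir2.1 cells are less excitable than control cells.
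3. I will score wake, NREM and REM with the group labels hidden, applying the same artifact rules throughout.
4. I will total each state separately for the light and dark phases, averaging the two days within each mouse. Bout counts and lengths will show whether sleep starts less often or ends sooner.
5. I will estimate the effect as the Kir2.1 mean minus the littermate mean, with a 95% confidence interval. The model will include group, phase and their interaction, with mouse as a random effect, and I will adjust for testing several states.

If the sleep loss holds up and the cells are suppressed, I will report that chronically reducing their activity reduces sleep, which supports a role in maintaining it. The animals already recorded are the right ones for this question, so I can begin scoring today.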